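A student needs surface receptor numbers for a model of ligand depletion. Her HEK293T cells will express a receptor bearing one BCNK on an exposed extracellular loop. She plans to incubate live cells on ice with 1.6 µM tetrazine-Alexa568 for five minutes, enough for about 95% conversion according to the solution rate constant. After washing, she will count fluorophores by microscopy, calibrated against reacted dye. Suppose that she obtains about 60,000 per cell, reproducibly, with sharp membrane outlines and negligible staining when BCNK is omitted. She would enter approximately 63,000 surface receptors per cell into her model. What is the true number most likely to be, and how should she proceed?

Dividing 60,000 by 0.95 gives about 63,000, so the question is whether 95% of the receptors really acquire dye. That conversion in 300 seconds at 1.6 µM implies a rate constant near 6,000 per molar per second, which is credible for BCN with a fast tetrazine in solution.

Could she be overcounting? Ice suppresses endocytosis, the charged dye should stay outside, and sharp outlines support surface labelling. Omitting BCNK excludes most nonspecific sticking. Incorporation at endogenous amber codons could contribute, but few of those extended proteins should present BCNK outside the cell. Calibration against reacted dye handles the fluorescence change on ligation, and dye depletion should be negligible.

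Undercounting worries me more, though labs report conflicting results on how completely BCNK labels on live cells. A solution constant probably measured at room temperature need not hold on ice beside a folded, glycosylated protein. A fourfold slower reaction would label only about half the sites. More fundamentally, the calculation assumes that every incorporated BCNK is still reactive. This strained alkyne spends hours in culture and passes through the secretory pathway, and it can be lost through thiol addition or oxidation. A receptor with a damaged handle could bind ligand normally while remaining invisible. Reproducibility and clean backgrounds would not reveal that, and even a plateau with longer labelling would only show that the surviving handles were exhausted.

I therefore think the true number is probably above 63,000, plausibly by twofold or more, although I am much surer of the direction than the size. She should treat 60,000 as a working lower bound and drop the 95% correction. For the model, I would have her measure surface sites by equilibrium saturation binding in the cold on identically prepared cells, subtracting nonspecific binding and keeping ligand in excess. That counts the sites that actually deplete ligand, without depending on BCNK survival.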